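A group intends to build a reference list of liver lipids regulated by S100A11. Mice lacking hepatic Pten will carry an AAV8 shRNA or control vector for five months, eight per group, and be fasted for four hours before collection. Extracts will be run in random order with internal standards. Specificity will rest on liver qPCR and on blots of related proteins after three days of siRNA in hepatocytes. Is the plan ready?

The two specificity checks appear to cover each other, yet they leave a gap. One examines the right tissue but measures RNA, and the other measures protein after only days in culture. Any protein that declines slowly, or only in the animal, with no change in its transcript, will pass both. Its effects are then recorded under the target's name.

For this list, the protein at risk is S100A10. If losing it reduces liver fat, the list will overstate what S100A11 does. If losing it adds fat, real S100A11-dependent changes may vanish. Different laboratories find opposite directions, for reasons that remain untested, so no correction can be borrowed.

The plan needs an addition, because months of S100A11 knockdown can strip away some S100A10 protein in just this hidden manner. It may not happen everywhere, and the group should find out in its own mice. Reserve tissue from each liver for westerns of both proteins, using paralog-specific antibodies, and compare these with the matching mRNAs. A separate cohort of seven or eight per group at one month gives early notice.

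If S100A10 falls, profile an S100A10-only knockdown with matched depletion to establish the direction. Do not subtract that profile, since the contributions need not add, and label the listed lipids as responsive to the knockdown treatment.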